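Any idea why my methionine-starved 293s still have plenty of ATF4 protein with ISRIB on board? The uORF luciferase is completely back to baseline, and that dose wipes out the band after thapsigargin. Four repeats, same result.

Most likely your reporter is overstating how completely ISRIB works. Reporter and blot can agree under ER stress yet diverge under cysteine/methionine starvation, and probably with methionine withdrawal alone. Your thapsigargin control shows the drug is active.

The cause is unsettled. Check the reporter's fold induction, since a weak response leaves little range for seeing what remains. Methionine withdrawal also restricts translation directly, including the supply of charged initiator tRNA, which ISRIB cannot restore. Luciferase could therefore read as baseline while ATF4 is still preferentially translated.

The other good candidate is increased ATF4 mRNA, which a uORF reporter on a heterologous promoter would miss. Slower ATF4 degradation comes next, though the protein is so short-lived that modest stabilization matters.

To separate these, run fed, starved and starved plus ISRIB cells with a matched luciferase lacking the uORFs, and take protein and RNA for an ATF4 blot and qPCR at the same time point. If the control luciferase drops, normalize to it and see whether induction reappears. If ATF4 mRNA stays high, extra transcript is probably contributing. If neither happens, do a cycloheximide chase at 0, 15, 30 and 60 minutes, using thapsigargin-treated cells for comparison.

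I'd also add a lane with about 1 µM GCN2iB and blot for phospho-eIF2α. If that clears the ATF4 band, you have GCN2 signalling that escapes ISRIB. More ISRIB is unlikely to help once you're around 200 nM, but titrate to confirm the plateau.

If you just need an ISRIB-sensitive starvation condition, try a shorter treatment, partial methionine restriction or leucine withdrawal, with dialysed serum, checking each by blot. Otherwise, report inhibition separately for the two readouts and base ATF4 protein claims on the blot, ideally after confirming the band by knockdown.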